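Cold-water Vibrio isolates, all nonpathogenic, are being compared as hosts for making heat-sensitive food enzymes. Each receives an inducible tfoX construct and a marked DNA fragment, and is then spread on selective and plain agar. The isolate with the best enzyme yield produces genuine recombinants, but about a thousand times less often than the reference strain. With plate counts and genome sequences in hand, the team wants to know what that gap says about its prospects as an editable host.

Begin with how a recombinant arises. If N viable cells are screened and each transforms with probability p, the expected count is R = Np. Thus R/N estimates p, and an empty plate means only that the frequency is below the detection limit, 1/N.

As a rough model, write p = T × Q × K. Here T and Q run from zero to one and describe the sufficiency of TfoX and QstR, while K covers everything else, including DNA survival. They multiply because uptake and integration require both regulators.

Induction pushes T toward one, leaving Q × K. Since Q often depends on strain-specific quorum sensing, the gap could lie in either term. Going straight to a nuclease deletion bets on K. Supplying QstR tests Q with just a new plasmid.

The experiment follows from this. Arrange tfoX and then qstR in one inducible operon, retaining tfoX so that T stays high. Test it against tfoX and empty vector in every isolate and the reference, giving each replicate 300 ng of donor with its own matching 3 kb arms. Compare log(R/N), since the effects multiply.

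Ideally, co-expression improves on tfoX by 1/Q. If Q is 0.01, the gain is a hundredfold. If Q is already near one, little changes. If K is effectively zero, plates stay empty. Rare genuine recombinants therefore offer the best prospects.

Should the frequency remain low, examine dense cultures with a LuxR-responsive fluorescent reporter. A faint signal supports deleting luxO to release the low-density state, while working quorum sensing leaves nothing to release. Remeasure growth and enzyme yield after that deletion.

Next, quantify competence transcripts with and without induction, which genome sequences cannot predict. Widespread silence favors another host, whereas normal induction directs attention to donor loss through Dns.

The model rests on few strains and does not establish that either remedy beats dns deletion, so verify each gain directly. It also describes only one marker, so measure unselected co-transformation before attempting multiplex edits.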